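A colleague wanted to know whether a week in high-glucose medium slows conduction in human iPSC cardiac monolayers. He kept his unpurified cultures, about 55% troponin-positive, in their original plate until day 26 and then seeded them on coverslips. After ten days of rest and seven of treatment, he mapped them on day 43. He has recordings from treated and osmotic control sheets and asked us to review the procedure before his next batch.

Move the replating from day 26 to day 15, and let the cells grow old on the coverslips. Treatment can still begin on day 36, with mapping on day 43. Any transfer day from 12 to 18 is reasonable once beating is coordinated, provided both arms share it and recover for at least 10 days.

His rest period was sensible, but it does not make up for late dissociation. Past about day 20, unpurified cardiomyocytes often reattach as weakly connected islands. The resulting delays and missed beats could either resemble glucose injury or hide it. His troponin percentage offers no reassurance, because it counts myocytes without showing whether they connect.

He should treat the existing velocities as provisional and inspect the control movies for broken wavefronts. Next time, he should require control sheets to conduct smoothly with 1:1 capture at 60 and 100 bpm, and compare their velocity with undissociated day 43 wells. The cutoff has been examined in very few lines, so spare wells replated on days 14, 18 and 24 and mapped together would show whether it holds in his.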